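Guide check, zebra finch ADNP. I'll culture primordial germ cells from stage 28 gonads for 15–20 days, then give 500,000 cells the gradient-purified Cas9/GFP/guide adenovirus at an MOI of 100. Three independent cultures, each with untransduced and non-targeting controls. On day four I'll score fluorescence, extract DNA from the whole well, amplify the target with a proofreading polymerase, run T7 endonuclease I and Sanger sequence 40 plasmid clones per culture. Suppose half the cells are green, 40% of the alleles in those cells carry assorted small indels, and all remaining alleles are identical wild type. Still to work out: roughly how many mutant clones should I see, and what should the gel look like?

Whole-well DNA includes both green and non-green cells, so the mutant allele fraction is 0.5 × 0.4, or 20%. Small indels should amplify and clone about as well as wild type, giving each clone a one-in-five chance of being mutant.

T7 endonuclease I responds to mismatches formed after melting and reannealing. Random pairing gives 64% wild-type duplexes, 32% wild-type/mutant duplexes and 4% mutant/mutant duplexes, most of the last also mismatched because the indels are assorted. Natural polymorphism could produce cleavage without editing in an outbred finch, but the remaining alleles are stipulated to be identical, and the controls would reveal it. The enzyme can also miss some single-base indels, which would weaken the bands but hardly hide a mixed population this abundant. Any adenoviral effect on migration to the gonad would matter for making birds later, but neither readout here depends on migration.

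The expectation is therefore about 8 mutant clones out of 40 per culture, with roughly 3 to 13 compatible with sampling, or about 24 of 120 overall. The gel should show a dominant full-length band and two smaller products whose sizes sum to the amplicon length, provided the cut is off-centre. Together they should hold up to about 36% of the lane's signal, probably somewhat less in practice. Untransduced and non-targeting controls should show essentially only the full-length band, as would an inactive guide.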